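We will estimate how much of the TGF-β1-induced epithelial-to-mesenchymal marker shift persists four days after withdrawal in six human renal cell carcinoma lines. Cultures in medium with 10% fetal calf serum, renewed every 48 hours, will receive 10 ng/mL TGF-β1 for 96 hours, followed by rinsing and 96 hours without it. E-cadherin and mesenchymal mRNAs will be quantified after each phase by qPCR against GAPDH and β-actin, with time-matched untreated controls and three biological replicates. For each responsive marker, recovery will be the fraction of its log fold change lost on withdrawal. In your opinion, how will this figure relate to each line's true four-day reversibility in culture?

The main question is whether withdrawal really removes the stimulus, since fetal calf serum contains TGF-β and some added cytokine could survive the rinse. To make a reversible shift look persistent, either source would have to sustain appreciable signalling above that in the controls. Serum TGF-β is mostly latent, and untreated cultures receive the same amount, so it forms part of the baseline. Rinsing and replacing the medium should dilute the added cytokine by roughly a hundredfold or more, with cellular uptake and another medium change removing more. Any continued TGF-β production by the cells themselves belongs to the persistence being measured.

Time-matched controls account for drift with culture age, and restricting the calculation to responsive markers avoids dividing by changes near zero. A marker that falls from eightfold to twofold above control, for example, has recovered by two thirds on the log scale.

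The figure should therefore be a fair estimate of each line's four-day reversibility for these transcripts, within replicate error, with the most responsive markers giving the most precise values.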